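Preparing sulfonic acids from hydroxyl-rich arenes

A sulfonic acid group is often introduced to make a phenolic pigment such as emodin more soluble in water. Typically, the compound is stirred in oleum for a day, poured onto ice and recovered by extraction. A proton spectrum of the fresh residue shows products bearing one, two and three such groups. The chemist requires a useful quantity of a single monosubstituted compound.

Immediate separation, or a repeat with weaker reagent, assumes that this composition is final. Sulfonation, however, can run backward once excess sulfur trioxide is removed. With emodin the change goes further than positional reactivity would suggest: all the di- and trisulfonated material gives way to one monosulfonic acid within about three hours, without heat.

To exploit this, stir the entire residue in acetonitrile/hexane at room temperature. Avoid prior neutralization or exhaustive drying, either of which may slow the presumed hydrolysis. Examine both layers and any solid by NMR at one and three hours. Each mole fraction is that component's integral per proton divided by the sum of these values for all components. An internal standard verifies that product is accumulating, while the appearance of parent arene warns of excessive reaction. Chromatograph only after the polysulfonated signals disappear.

This behavior is established for emodin alone, so related substrates need their own time course. Unactivated arenesulfonic acids generally require hot aqueous acid to lose the group.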